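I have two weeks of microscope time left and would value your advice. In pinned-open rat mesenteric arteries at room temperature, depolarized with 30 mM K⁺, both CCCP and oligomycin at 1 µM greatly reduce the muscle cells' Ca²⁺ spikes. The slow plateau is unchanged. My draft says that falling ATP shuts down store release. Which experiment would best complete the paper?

Spend the time on antioxidant rescue. Your steady plateau argues against reduced entry, but oligomycin may be stopping spikes through reactive oxygen species (ROS), independently of how CCCP works.

First, record vehicle and each inhibitor with 10 µM MitoTEMPO present or absent, and compare fractional spike loss across animals. Next, image total ROS and superoxide under those conditions. If MitoTEMPO prevents the rise and protects against oligomycin only, revise your draft to describe two mechanisms. Any remaining ATP claim needs an ATP measurement. Other groups' experience is uneven, so see how much rescue you actually get.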